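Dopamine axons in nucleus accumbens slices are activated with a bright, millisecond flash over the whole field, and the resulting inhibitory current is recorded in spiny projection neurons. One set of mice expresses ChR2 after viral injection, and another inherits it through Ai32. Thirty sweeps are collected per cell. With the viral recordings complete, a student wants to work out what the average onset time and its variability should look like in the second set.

A delay shared by every sweep contributes to a cell's mean latency and contributes nothing to its standard deviation. To see this, take onsets L₁ through Lₙ and define

m = ΣLᵢ/n and J = √[Σ(Lᵢ − m)²/(n − 1)].

Each onset includes the time for photocurrent to charge axons to threshold, followed by conduction, release and receptor opening. Changing the expression route should mainly affect the first stage. A smaller photocurrent, presumed for the reporter, takes longer to do the charging. If the flash remains comfortably above threshold, the extra time is nearly a constant, c. The many axons contributing to each current plausibly smooth any remaining variation.

The new onsets are then Lᵢ + c, and their mean is m + c. Each deviation becomes

(Lᵢ + c) − (m + c) = Lᵢ − m,

so J is unchanged. The student should predict later currents in Ai32 mice with the same low jitter as in the viral set. Multiplying J by the ratio of latencies would assume that every fluctuation is stretched too, which an added delay does not do.

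The derivation gives the procedure.

1. Hold conditions equal across sets, for example 1 ms blue flashes at about 5 mW/mm² every 30 seconds, at 32–34°C, with ionotropic glutamate and GABA-B receptors blocked.
2. Read each Lᵢ from an individual trace, from flash onset to current onset, and calculate m and J per cell.
3. Check for a trend across sweeps, because a changing delay does not cancel.
4. Estimate c from pilot recordings. Test m and J separately with Mann–Whitney tests, give confidence intervals, and keep latencies grouped by route.
5. Judge directness against a known monosynaptic response obtained with the same route.

The algebra is exact, but the constancy of c has only modest experimental support. Near-threshold light, sparse inputs or another opsin could break it. If scatter or failures increase, vary light power and consider polysynaptic recruitment.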